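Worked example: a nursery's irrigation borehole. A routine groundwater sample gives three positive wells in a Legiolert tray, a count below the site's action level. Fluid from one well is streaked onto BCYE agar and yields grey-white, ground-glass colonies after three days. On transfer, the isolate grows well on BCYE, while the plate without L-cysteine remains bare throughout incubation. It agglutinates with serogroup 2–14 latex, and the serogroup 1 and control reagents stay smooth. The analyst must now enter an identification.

Report Legionella pneumophila, serogroup 2–14, by the usual procedure. These two tests can mislead when they are used to reject an isolate, because some environmental L. pneumophila grow slowly and sparsely without cysteine and also miss both latex reagents. Typical colonies behaving that way are held as presumptive until mip qPCR or MALDI-MS identifies them. Here, however, the cysteine-free plate stayed bare. The isolate shows the expected requirement, and its appearance and latex reaction agree. There is no rejection to reconsider, so the analyst enters the identification with the tray's count.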